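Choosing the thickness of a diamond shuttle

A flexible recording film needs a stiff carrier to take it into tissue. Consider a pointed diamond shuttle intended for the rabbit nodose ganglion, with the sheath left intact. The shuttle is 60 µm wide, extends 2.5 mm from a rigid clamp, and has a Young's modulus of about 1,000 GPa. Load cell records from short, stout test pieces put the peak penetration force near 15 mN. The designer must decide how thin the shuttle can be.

A force peak arises because the sheath dimples and resists until it tears. Throughout that loading, the shuttle is a column standing on a rounded, movable surface. Its point may skate, or it may catch and travel sideways as the ganglion rolls.

The customary effective length factor, K = 0.7, assumes that neither happens. It can overstate the buckling load eightfold, so even a severalfold margin is unreliable. Treat the tip as free, with K = 2.

For force F, unsupported length L, modulus E and width w, the minimum thickness is

t = [12F(KL)²/(π²Ew)]^(1/3).

Our shuttle needs about 20 µm, twice the 10 µm obtained by assuming a pinned tip. Because penetration force depends on section, update F for that thickness and solve again. Only then add a margin for force scatter and fabrication tolerance. If the result is too bulky, shorten the shuttle and retain K = 2.

This rule rests on limited work in excised ganglia. Confirm the design by filming repeated insertions into fresh tissue at the surgical angle while recording force.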